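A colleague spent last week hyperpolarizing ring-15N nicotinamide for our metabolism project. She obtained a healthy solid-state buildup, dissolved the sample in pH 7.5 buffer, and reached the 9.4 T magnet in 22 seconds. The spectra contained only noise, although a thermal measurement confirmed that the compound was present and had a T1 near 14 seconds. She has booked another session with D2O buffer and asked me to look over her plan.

She should change the pH and keep ordinary water. Her T1 describes the sample at high field. Between magnets, the neutral lifetime is probably only 2–3 s, so exp(−t/T1) leaves less than a thousandth of the signal. D2O will not rescue this, and in base it tends to reduce both lifetime and polarization.

I recommend dissolving in H2O containing 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, adjusted to pH 13. She should confirm that the collected liquid is at pH 12–13, then transfer and detect it unneutralized, looking near 300 ppm. She needs no protective additive or carrying magnet. Stopping at pH 9 would sacrifice signal, because the lifetime keeps rising far above the ring pKa of 3.35. Base must stay out of her stock, where it would have time to hydrolyze the compound.

This advice rests on limited evidence, and other labs report mixed outcomes. She should therefore compare neutral and alkaline dissolutions at the same transfer time before adopting it.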